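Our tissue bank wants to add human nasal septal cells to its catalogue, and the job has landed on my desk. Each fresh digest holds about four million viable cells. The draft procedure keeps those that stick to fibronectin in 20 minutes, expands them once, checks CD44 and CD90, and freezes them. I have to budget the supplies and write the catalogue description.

I should budget for 0.55 × 4 million, or 2.2 million attached cells, allowing 35–70%. Articular rates would leave me about fivefold short.

I will describe them only as "fibronectin-adherent". Cultured unattached and unsorted cells show similar markers and growth, and selection has no demonstrated matrix advantage over unsorted cells. Collagen expression and the multipotency of unattached cells remain unsettled, so I will bank all three populations and compare matrix, collagens I and II, and differentiation at matched passage. Evidence is limited and laboratories disagree, so I must check our first several donors.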